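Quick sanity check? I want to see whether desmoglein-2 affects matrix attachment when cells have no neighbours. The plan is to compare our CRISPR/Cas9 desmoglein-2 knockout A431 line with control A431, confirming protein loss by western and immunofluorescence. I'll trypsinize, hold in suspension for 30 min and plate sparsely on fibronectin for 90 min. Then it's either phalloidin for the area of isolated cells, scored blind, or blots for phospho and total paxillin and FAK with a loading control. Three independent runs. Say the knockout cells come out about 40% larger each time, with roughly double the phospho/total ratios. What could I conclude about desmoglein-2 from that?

The main question is whether the difference belongs to desmoglein-2 or to something else in the knockout line. Cas9 can cut unintended sites, and neither the western nor immunofluorescence would reveal that. To explain this result, though, an unintended edit would have to alter a gene controlling spreading, usually in enough copies to matter, and in much of the population. With a reasonably specific guide, that is unlikely. If the line came from a single cell, ordinary clonal variation is the more credible alternative, since A431 clones can differ in size and adhesion. Three runs of the same line would not exclude it, so it limits the certainty of the attribution, although nothing described points to it.

Residual cell contact is another consideration, because desmoglein-2 loss could alter matrix adhesion indirectly by weakening junctions. Scoring only isolated cells removes that route from the area measurement. The blots do include any doublets and clumps, but after dissociation and only 90 minutes at low density these should be a small minority, too few to plausibly produce a twofold change. Any trypsin cleavage of surface desmoglein-2 would tend to make the controls more like the knockout, shrinking the difference.

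The result would therefore support the reading that desmoglein-2 normally restrains spreading on fibronectin and the associated phosphorylation of FAK and paxillin, without requiring ongoing cell-cell contact. It would not establish stronger attachment, a direct action at focal adhesions, or whether the phosphorylation causes or follows the spreading. Reversal on re-expressing desmoglein-2 at near-normal levels would secure the attribution to the gene, particularly if the knockout is a single clone.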